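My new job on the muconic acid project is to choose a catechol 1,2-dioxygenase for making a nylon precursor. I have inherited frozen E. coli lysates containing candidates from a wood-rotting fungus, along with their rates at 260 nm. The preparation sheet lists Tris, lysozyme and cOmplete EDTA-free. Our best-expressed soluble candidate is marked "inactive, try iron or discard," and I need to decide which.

Before doing either, I need a rate I can trust. That protease inhibitor mix can nearly eliminate the activity of a yeast counterpart, despite containing no EDTA. I do not know whether this fungus's enzyme shares the weakness, but I could be discarding a good catalyst. Extra iron would not address that possibility.

The inherited tubes cannot settle it. Freezing alone may have ruined them, and I cannot assume desalting undoes inhibition. I will grow another culture and break two equal portions on ice, one with the mix and one without, keeping EDTA out of both.

I will read them right away at 260 nm, using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 22°C. I will include an active control and subtract the empty-vector slope. A third sample will be inhibitor-free lysate given the original amount of mix for the original time.

If only the untreated sample works well, the candidate stays and the other rejects get retested. If it too is inactive, iron loading, the tag and substrate choice come next.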